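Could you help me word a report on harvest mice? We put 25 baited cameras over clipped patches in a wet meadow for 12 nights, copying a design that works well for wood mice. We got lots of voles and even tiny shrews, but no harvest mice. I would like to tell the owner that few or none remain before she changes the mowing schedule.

Hold off, because harvest mice could be common yet rarely visit patches that voles and shrews cross readily. First, run your exact setup in a meadow known to hold them. Divide independent harvest mouse events by working camera-nights to obtain p, then quote P = 1 − (1 − p)^300, your survey's chance of finding them. If that is low, tell her the question remains open and resurvey with a better method. Researchers have mixed success with cameras, so alternate them with live traps in the occupied meadow to see which works.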